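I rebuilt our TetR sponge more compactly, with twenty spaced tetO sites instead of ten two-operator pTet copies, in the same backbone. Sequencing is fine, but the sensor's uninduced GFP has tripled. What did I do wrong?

My best bet is that you built a better sponge. Both versions have twenty operators, but bare, spaced tetO sites soak up TetR more effectively than operators inside intact promoters, even promoters with no gene downstream. Transcription initiation may interfere with TetR binding, though that is unproven and spacing could also contribute. Less free TetR means more leak, lower fold induction and a response at lower aTc, so you probably just need fewer sites.

The next candidate is higher copy number, since removing ten strong promoters reduces burden and readthrough into the origin. Less likely, the new spacers contain a promoter, which matters mainly if the array shares a plasmid with GFP or tetR.

I'd check in this order:

1. Run aTc curves for the old sponge, new sponge and empty backbone, using three fresh transformants each and extending to lower doses than usual. A higher baseline with a lower midpoint suggests stronger sequestration. An unchanged midpoint suggests readthrough, so flank the array with terminators.
2. Compare copy number by qPCR, or roughly by miniprep yield per OD. If it has risen, use fewer sites or a lower-copy origin.
3. If copy number matches, build arrays with about 4, 8, 12 and 16 sites and choose the closest to your old curve, as there is no general conversion between the two designs. Leak rises steeply as the sites approach the size of the TetR pool, so a modest trim may be enough.

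If you need all twenty sites, raise TetR slightly with a stronger RBS, at some cost in sensitivity. Check your rejected clones too, as any with shortened arrays could save you the cloning.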